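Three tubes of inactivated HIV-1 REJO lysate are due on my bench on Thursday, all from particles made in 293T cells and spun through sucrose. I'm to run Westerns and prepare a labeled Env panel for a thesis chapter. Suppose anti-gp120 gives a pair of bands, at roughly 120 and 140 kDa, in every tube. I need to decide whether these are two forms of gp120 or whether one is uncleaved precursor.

The usual move is to probe with the gp41 cocktail and call both bands gp120 if neither stains. Its flaw is that, for this material, the answer changes with the antibody. Our mix of 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556 stains free gp41 heavily and misses the doublet, whereas 2F5, directed at the membrane-proximal external region, faintly stains the top band. Heavy free gp41 would tell me only that some Env has been cut.

First, I'll use anti-gp120 to find a load of known gp160 that looks as strong as my top band. Too much standard would make any antibody seem adequate.

Next, I'll run three identical gels, each with the lysates, that standard and particles lacking Env. One membrane gets anti-gp120, one gets the cocktail at 1 µg/ml per antibody, and the essential one gets 2F5 at 2 µg/ml. On the last I expect free gp41, a weak top band and a blank bottom band.

Then I'll read the controls. The lane lacking Env should be clear at 140 kDa. If it is, and 2F5 stains the standard about as well as my top band, I have support for precursor. Should the cocktail detect the matched standard, I'll have to count its silence on my samples against precursor.

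If there is spare lysate, I'll treat it with PNGase F under reducing conditions and look for anti-gp120 signals around 60 and 90 kDa. Those fit gp120 and gp160 stripped of glycans, though they wouldn't prove the assignment.

The top band could still be mainly differently glycosylated gp120, so I won't quote a cleaved fraction. Provided the controls agree, my legend will say that the bottom band is likely gp120 and the top one probably includes uncleaved gp160.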